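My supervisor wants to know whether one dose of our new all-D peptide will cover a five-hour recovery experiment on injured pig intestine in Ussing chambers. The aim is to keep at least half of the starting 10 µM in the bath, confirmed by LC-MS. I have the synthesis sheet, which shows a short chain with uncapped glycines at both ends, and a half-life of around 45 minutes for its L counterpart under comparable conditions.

One dose probably won't do. "All-D" sounds durable, but glycine lacks handedness, and peptidases can clip it even next to D-residues. Twice the L value gives me 90 minutes, so we would cross our threshold then and finish at 2^(−300/90), about a tenth. I'll measure fragments clipped at each end and at both, as a different one may now predominate. That multiplier is tentative, and other groups' findings vary. Before scheduling top-ups, I'll sample one chamber half-hourly for three hours and see when the parent actually halves.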